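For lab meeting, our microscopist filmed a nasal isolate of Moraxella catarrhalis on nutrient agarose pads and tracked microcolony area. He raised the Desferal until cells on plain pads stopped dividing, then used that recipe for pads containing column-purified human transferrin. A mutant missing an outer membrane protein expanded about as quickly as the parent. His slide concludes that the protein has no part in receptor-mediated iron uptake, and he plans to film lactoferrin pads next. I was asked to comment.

Put a mutant lacking the receptor TbpA on the transferrin pads, and raise the Desferal until it stops dividing while the parent still expands briskly. Only such pads can test the claim on the slide. Arrest on plain pads leaves open whether transferrin feeds cells without the receptor, probably by releasing iron, and column purification does not close that route. His mutant could have lost the entire receptor pathway and still produced the same film.

He should map the whole range that separates the parent from the receptor mutant, because values from ordinary plates may not hold for pads or this isolate. He should then film the candidate near both limits, with five or six independent pads and the receptor mutant in each session. Arrest at both would support a requirement, subject to complementation. Arrest only under the strongest chelation would suggest a helper, as losing the transporter CopB can stop growth there despite intact receptor genes. The lactoferrin pads need a fresh titration against an lbpA mutant.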